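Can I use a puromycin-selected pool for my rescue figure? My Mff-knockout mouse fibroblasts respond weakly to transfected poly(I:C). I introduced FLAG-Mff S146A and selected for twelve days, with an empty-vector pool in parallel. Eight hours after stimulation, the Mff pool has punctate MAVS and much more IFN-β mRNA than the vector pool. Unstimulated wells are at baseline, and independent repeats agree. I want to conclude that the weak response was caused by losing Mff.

Mff supports MAVS signaling when its AMPK site is unphosphorylated, so an interferon rescue depends on the state of that site. This can spoil a stable wild-type add-back. There, the protein may become heavily phosphorylated at serine 146 and restore fission while leaving IFN-β low. The evidence for that is limited, but anyone with such a line can check by comparing its phosphorylated fraction with that of parental cells.

Your construct has alanine at position 146, which cannot be phosphorylated however long you select. The problem therefore does not arise, and you can read your rescue in the ordinary way. IFN-β rises above a matched vector control, the rise depends on stimulation, and MAVS forms puncta. Together, these support your conclusion, and you need not repeat the work transiently.

Go ahead with the figure. Show parental, vector and add-back cells with and without poly(I:C), and include an expression blot. Name the mutant in the legend, and avoid claiming that normal metabolic regulation is restored, since S146A largely escapes AMPK control.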